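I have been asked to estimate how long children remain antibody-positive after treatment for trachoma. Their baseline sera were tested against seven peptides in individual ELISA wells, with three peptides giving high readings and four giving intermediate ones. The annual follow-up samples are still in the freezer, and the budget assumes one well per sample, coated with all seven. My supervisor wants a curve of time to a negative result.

Before fitting anything, I need a negative result to mean the same thing at every visit. Putting peptides together usually pulls a serum below its best individual reading, even when antigen is abundant, probably because two-armed binding becomes harder. High responses tend to stay detectable, but intermediate or fading ones may not. I could mistake a format change for antibody loss and report too short a duration.

I will first make a pool of the three high-reading peptides, each at a third of the coating total, and compare it and the seven-peptide version with individual wells on the same sera. Small pools have fared well in some labs and badly in others, so I cannot skip this. I will include late, weak samples, match detection reagents, subtract no-peptide backgrounds, and derive each pool's cutoff from unexposed children.

Pooled signal divided by best individual signal gives retention. Dividing the pool's cutoff by typical retention among weak sera tells me roughly where children would start turning falsely negative. If many fall below that level, I will request separate wells. Whichever format I validate, baseline must use it too.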